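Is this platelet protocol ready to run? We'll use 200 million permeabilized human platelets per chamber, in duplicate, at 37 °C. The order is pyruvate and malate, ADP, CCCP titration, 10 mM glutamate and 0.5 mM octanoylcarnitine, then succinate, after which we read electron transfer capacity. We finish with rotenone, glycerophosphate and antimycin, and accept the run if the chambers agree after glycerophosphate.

Best answer: Look at how much has gone into the chamber by the time you read capacity. Stacking substrates gives a maximum only if none of them subtracts from the rate. Where one does, the next stimulatory addition can cover the dip, and the finished trace looks healthy.

The candidate in your list is octanoylcarnitine, with succinate providing the cover. In uncoupled platelets on NADH-linked substrates, 0.5 mM can reduce oxygen flux. How much and why are unsettled, as the evidence amounts to illustrative traces. You could thus underestimate capacity in both duplicates and still pass your acceptance test.

I would change the design before running it. Drop octanoylcarnitine from one chamber and take capacity there, on pyruvate, malate, glutamate and succinate. Retitrate CCCP after the late substrates, because its optimum can move.

Use the other chamber for fatty acid oxidation while it is still coupled. Start with ADP and 0.1 mM malate, follow with octanoylcarnitine and cytochrome c, and deduct the low-malate flux. Afterwards you can add the other substrates, uncouple, and compare chambers as planned, allowing for platelets needing more CCCP after glycerophosphate. Rotenone hides any inhibition of the NADH pathway, so even when the chambers agree, report capacity from the one without octanoylcarnitine.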